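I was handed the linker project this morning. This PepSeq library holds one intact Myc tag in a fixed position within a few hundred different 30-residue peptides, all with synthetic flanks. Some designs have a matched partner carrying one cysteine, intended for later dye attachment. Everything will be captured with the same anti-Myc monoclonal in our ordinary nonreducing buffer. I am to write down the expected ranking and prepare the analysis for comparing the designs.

The usual approach would be to rate all intact tags equally and give the cysteine designs a bonus for dimerising, but that ignores context and probably gets the sign wrong. These are still PepSeq peptides acquiring a lone cysteine, so I should rank each below its partner, even when the attachment site is remote from the tag.

I cannot rank the other flanks by composition. They may differ severalfold, with no amino acid consistently helping or hurting. That means comparing unrelated designs would muddle the cysteine effect with everything else.

I will use the matched pairs, run in triplicate with nonbinders and buffer-only controls. For each pair I will calculate Z with cysteine divided by Z without it, then report the median. Separately, I will plot the spread among cysteine-free designs. A weak design will not count as evidence of an extra antibody contact.

My expectation has only a small evidence base, so those ratios are also my check on it. They will not tell me how a dye-coupled peptide behaves in another assay. I need to test that directly.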